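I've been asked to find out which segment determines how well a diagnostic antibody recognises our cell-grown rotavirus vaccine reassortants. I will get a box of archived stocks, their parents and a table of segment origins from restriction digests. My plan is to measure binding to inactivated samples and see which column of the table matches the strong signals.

Matching binding to digest assignments is the usual route, but it overlooks mutations and second populations. In egg-grown influenza A vaccine reassortants, amino acid changes are nearly universal and mixed segments occasionally turn up on sequencing. My rotavirus stocks call for the same check.

I'll sequence all eleven segments from the passages I assay, compare them with our own parents, and inspect the traces for both alleles. Then I'll measure binding across verified clones, including independently derived ones. I'll name a segment only if binding follows it and no shared mutation explains the pattern.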